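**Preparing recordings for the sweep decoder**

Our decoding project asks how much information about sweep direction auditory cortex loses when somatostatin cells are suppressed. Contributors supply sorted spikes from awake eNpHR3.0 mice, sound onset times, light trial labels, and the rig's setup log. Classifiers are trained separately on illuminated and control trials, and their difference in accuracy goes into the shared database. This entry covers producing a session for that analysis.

These datasets arise after someone chooses a light level, often by trying the whole range. Excessive suppression during that search can erase sound responses and make cortex irreversibly bursty. Both classifiers may then perform poorly, concealing a real contribution.

1. Save spontaneous activity and reference sound responses before illuminating. Later control trials cannot show the unexposed state.
2. Increase brief pulses from a dim start, in silence, and stop at the first clear rise in firing. Keep this setting, because even setup exposures carry risk.
3. Confirm that 100 × (on − off)/off lies within 25–100% for spontaneous population rates. Equal brightness can produce very unequal suppression.
4. Remeasure light-off rates, burstiness, and evoked responses after calibration and at the finish. The danger is unquantified and bright light gives mixed outcomes across laboratories, so each preparation needs its own check.
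5. Decode stable sessions. Flag those with persistent shifts, or strong exposure without an earlier baseline, for repetition in fresh animals. Equal accuracies there say little about normal coding.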